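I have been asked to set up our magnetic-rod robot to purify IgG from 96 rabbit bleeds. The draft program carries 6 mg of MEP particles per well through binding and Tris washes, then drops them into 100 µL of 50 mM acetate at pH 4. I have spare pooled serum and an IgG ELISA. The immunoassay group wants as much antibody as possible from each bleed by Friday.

Each ELISA value will reflect how antibody divides between the particles and one small pool of liquid. Whatever remains attached leaves with the rod. That makes every well a batch elution, and mine would run at 60 mg/mL.

My instinct is to add acid, but going below pH 4 with such dilute buffer may achieve little. Even at 20 mg/mL, I would expect over four fifths to stay behind. Acetate strength is therefore my first change: 0.42 M acetic acid plus 0.08 M sodium acetate, adjusted to pH 4.

That might free half in 100 µL, or three quarters in 300 µL. I will program 300 µL with ten minutes of mixing and watch that the clumps disperse. A second elution plate could bring me near nine tenths.

I cannot assume this transfers to our particles, given the mixed experience of other groups. Tomorrow I will run pooled serum across 0.05–1 M acetate, dividing eluted IgG by feed less unbound and washed-out IgG. A gel will show the albumin penalty, and I will take the mildest buffer that yields enough.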